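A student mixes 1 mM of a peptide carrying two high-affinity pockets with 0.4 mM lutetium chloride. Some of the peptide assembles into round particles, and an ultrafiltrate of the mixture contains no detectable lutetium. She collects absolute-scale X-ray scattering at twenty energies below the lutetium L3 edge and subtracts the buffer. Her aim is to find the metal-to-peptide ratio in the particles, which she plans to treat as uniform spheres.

**What would a hurried answer get wrong if it assigned part of the signal to trapped salt?**

It would understate binding by moving lutetium into a phase that this sample gives no reason to include. A separate LuCl₃ component belongs in models of aggregates formed in excess salt, where unbound metal can accumulate and remain after background subtraction.

**Which fact decides the matter here?**

Lutetium is the limiting reagent. There are five strong pockets for every ion, and the ultrafiltrate confirms that essentially none is free. The resonant signal can therefore be credited to the peptide, as her uniform-sphere model assumes.

**How should she proceed?**

She should extract the three terms from I = I_S + 2f′I_C + (f′² + f″²)I_R and confirm that I_R ≥ I_C²/I_S. She then fits them together as hydrated peptide·Luₓ spheres of plausible density, with metal density equal to x times the peptide number density. She can report x after checking that its product with the aggregated peptide concentration is no more than 0.4 mM.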